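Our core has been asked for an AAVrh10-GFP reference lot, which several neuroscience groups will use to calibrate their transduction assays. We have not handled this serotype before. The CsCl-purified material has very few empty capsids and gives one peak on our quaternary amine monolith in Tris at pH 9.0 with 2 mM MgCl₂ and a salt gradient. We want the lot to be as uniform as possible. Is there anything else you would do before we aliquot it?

Find out whether that peak splits at higher magnesium. In AAV8 and AAV9, some full capsids display the negatively charged VP1-unique region, VP1u, and bind the column more tightly. Their genome and density are normal, so CsCl keeps them. Magnesium governs whether you see them: AAV8 gives a distinct late peak at 10 mM but mostly one merged peak with none. Although 2 mM can serve for AAV9 on a high-resolution monolith, you cannot assume it does for rh10.

1. Prepare three versions of buffer A, containing 2, 5 or 10 mM MgCl₂ in 20 mM Tris-HCl at pH 9.0, 1% sucrose and 0.001% poloxamer 188. For each, make a matching B that also contains 1 M NaCl.
2. Dilute equal small portions of vector in magnesium-free A so that conductivity stays low.
3. For each run, equilibrate with complete A, load and wash with complete A. Apply a linear gradient to about 250 mM NaCl, then strip.
4. Look for residual empties, the main full peak and a later peak. Use the concentration that best separates the last two for the whole lot.
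5. Leave the late peak out of the pool. Cut by elution position, because a mixture of empty and full particles there makes A260/A280 unreliable alone.
6. Neutralize straight away. Days at alkaline pH make ordinary capsids elute later too.
7. Reinject each fraction and check that it returns at the same conductivity.
8. Probe intact particles with a VP1u-specific antibody, using capsids heated at 60°C for 15 minutes as the positive control. Late elution alone does not demonstrate deamidation.
9. Measure GFP transduction at several matched genome doses.

If the late peak holds a fraction f of genomes with relative potency r, removal improves potency by 1/[1 − f(1 − r)], assuming additive activity. Expect a small gain. Lower potency has only tentative support, in AAV8, so your own assay must decide it for rh10.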